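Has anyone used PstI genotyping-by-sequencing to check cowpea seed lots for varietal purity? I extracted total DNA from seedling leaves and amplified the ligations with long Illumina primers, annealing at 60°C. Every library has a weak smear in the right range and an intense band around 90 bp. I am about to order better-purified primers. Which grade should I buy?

Find out whether the band needs plant DNA before buying anything. It could be primer dimer, but length alone cannot tell you. In common bean PstI libraries, a dominant product of this size most likely depends on mitochondrial DNA. The long primers apparently bind partial matches, making an amplicon that needs no ligated adapters and competes with the library. Purer primers would not prevent that.

The evidence covers one species and one library design, and the mechanism is inferred, so test it in cowpea.

1. Take total DNA, purified nuclear DNA, chloroplast DNA, mitochondrial DNA, lambda DNA and water through your current protocol. If water or lambda gives the band, troubleshoot your reagents. If only total and mitochondrial DNA give it, continue below. Keep the chloroplast reaction separate, since abundance does not make chloroplasts responsible.

2. Reduce the unwanted template. Grind frozen young leaves and resuspend them in 100 mM Tris-HCl, pH 8, containing 50 mM NaCl, 0.5% Triton X-100 and 1% beta-mercaptoethanol. The detergent opens organelles and frees their DNA. Centrifuge for 10 minutes at 200 g, pour off the liquid and extract the pelleted nuclei.

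3. Make partial matches unstable with two-step PCR. Confirm that your primers can anneal at 72°C. Denature for 2 minutes at 95°C, cycle about 24 times between 95°C for 20 seconds and 72°C for 20 seconds, and finish at 72°C for 5 minutes. Adjust the cycle count to get enough product without a drift toward small fragments.

4. Inspect the libraries now, because size selection would conceal a failure. You want a weaker or absent band with the smear intact.

5. Pool and recover about 200 to 500 bp from a gel.

Use steps 2 and 3 together, as their separate contributions are unknown. Any band at 125 to 130 bp is more likely ordinary adapter dimer.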